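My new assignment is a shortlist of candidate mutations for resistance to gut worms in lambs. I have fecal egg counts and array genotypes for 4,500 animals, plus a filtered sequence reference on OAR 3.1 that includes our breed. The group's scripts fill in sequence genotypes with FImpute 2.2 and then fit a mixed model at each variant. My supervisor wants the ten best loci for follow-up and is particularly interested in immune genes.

The ranking will depend on genotype quality at each locus, and the scripts assume that every filtered variant is usable. Stretches with abundant sequence variation and little array coverage impute badly, and one can bring down a chromosome's entire job.

Before any association tests, I'll locate them by comparing variant and marker counts in each megabase with the chromosome medians. I'll take 70–74 Mb of chromosome 10 out of both genotype sets and the map, then reindex. Support for that crash is limited, so I'll see whether my counts look unusual there. Other suspect blocks come out only if they halt a run.

The immune genes worry me most. The major histocompatibility complex, near 25–28 Mb on chromosome 20, can run smoothly and still be inaccurate. It stays in with a flag.

I'll run five-fold cross-validation on sequenced animals of our breed, withheld and reduced to array markers, and print each window's true-versus-imputed correlation beside its peaks. Anything under about 0.7 won't earn follow-up on this evidence alone. The shortlist must also say which intervals were never tested.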